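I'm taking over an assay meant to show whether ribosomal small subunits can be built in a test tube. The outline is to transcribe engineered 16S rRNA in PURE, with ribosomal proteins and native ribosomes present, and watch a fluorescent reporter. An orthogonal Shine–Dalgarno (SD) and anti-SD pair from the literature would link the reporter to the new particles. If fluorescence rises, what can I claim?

Fluorescence accumulates whichever ribosome reads the message. The wild-type contribution in PURE differs from lab to lab, between undetectable and roughly 10% of normal expression, so a rise alone won't demonstrate assembly.

I need triplicates of native subunits at my working concentration with the orthogonal reporter and with a normal-SD reporter, plus no-30S blanks. If there's leak, I can try complementing both the standard strong SD and the anti-SD, add 0.5 µM bS1, and retest. I'll run the published pair first, and keep it if native subunits give background while matched ones give signal.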